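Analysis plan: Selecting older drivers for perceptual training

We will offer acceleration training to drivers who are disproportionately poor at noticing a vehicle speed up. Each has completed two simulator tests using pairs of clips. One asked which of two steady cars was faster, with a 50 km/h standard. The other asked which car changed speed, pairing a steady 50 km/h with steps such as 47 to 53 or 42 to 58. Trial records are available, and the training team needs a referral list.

Referrals will rest on differences between clips. For each driver, we will fit accuracy against (final speed − 50)/50 in the change test and (test speed − 50)/50 in the steady test, using road speeds throughout. We will divide the change threshold by the steady threshold, both at 75% correct, and refer drivers whose bootstrap confidence interval lies wholly above 1.

Using the entire step would refer unimpaired drivers. Because it is centred on 50, it is twice the gap between final speeds, and makes equal sensitivity look roughly 1.4 to 2 times worse.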